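**Budgeting hearts for a sort**

Claudin-23, a junction protein of about 32 kDa, can run near 130 kDa on blots of colon cells, probably because its assemblies survive detergent. Anyone who trims the membrane to the expected size throws the protein away. More generally, limits drawn around the familiar form of a target cause its other forms to go uncounted.

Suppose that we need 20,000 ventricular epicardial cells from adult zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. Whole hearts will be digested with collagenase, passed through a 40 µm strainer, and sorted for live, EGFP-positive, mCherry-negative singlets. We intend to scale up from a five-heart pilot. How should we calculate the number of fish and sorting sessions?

The red cutoff trims this sample as scissors trim the blot, although no common mechanism is implied. In larvae of this line at 96 hours, some ventricular epicardial cells carry faint mCherry signal of unknown origin. Rejecting them reduces ventricular recovery and probably inflates the outflow tract's share. Adults need their own check. If they are similar, the pilot would have us budget for a harvest with too few ventricular cells, while usable ones go to waste.

1. Before the pilot, image intact adult hearts confocally at settings that reveal dim mCherry. Use single sections to separate epicardium from myocardium, and tally double-positive cells by region.
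2. Set gates with nonfluorescent and single-color hearts. Retain double-positive singlets if imaging places that population in the epicardium.
3. Remove the outflow tract and atrium before digestion, since the gate cannot select a chamber.
4. Compare the sorted double-positive fraction with the ventricular imaging count, and check that sarcomeric transcripts are depleted relative to cardiomyocytes.
5. Divide 20,000 by the resulting yield per ventricle, and book fish and sessions accordingly.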